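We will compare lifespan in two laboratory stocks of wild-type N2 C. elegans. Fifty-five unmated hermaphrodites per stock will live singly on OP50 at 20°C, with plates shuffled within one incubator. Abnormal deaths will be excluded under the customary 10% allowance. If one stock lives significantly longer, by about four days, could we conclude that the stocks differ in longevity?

**Comments.** Uneven temperature is an obvious concern, but shuffling covers it.

A customary allowance misleads when applied outside the class that supplied it, much as test-tube rules for TEV protease can overpredict cutting inside cells. Unmated worms might suggest that danger, because over half of spermless fog-2 virgins can rupture, and mating can replace that loss with internal hatching. Evidence across labs is mixed, so users of those females should check their rates.

These animals, though, make their own sperm. They are the class the allowance describes, and over 90% should remain. The conclusion would stand for these conditions.

1. Start 55 per stock as drafted.
2. Score deaths and exclusions normally.
3. Compare the curves and report the difference with its confidence interval.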